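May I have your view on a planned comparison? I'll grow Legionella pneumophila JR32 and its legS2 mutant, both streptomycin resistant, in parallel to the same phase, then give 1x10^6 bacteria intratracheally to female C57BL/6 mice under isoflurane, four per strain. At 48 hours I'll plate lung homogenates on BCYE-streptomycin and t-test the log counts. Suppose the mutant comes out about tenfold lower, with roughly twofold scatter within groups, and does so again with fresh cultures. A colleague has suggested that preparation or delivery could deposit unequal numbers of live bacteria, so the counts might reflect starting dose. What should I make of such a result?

The detail I notice is that you're growing both strains to the same phase. With Legionella that matters, because infectivity, flagellin expression and the number of colonies per unit of optical density all change as a culture ages. Comparing cultures at different stages would be the easiest way to give unequal effective doses, and you've dealt with that.

So could my suggestion about starting dose still explain the result? Intratracheal delivery does vary, but a poor instillation affects an individual mouse, whichever strain it gets. That variation is already included in your twofold scatter. Taking that as a standard deviation of about 0.3 logs, a one-log gap with four mice per group gives a t of roughly 4.7 and a p of about 0.003. Delivery luck is very unlikely to do that twice in the same direction.

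What about preparation? A dilution slip would affect a whole group, but I wouldn't expect it to recur with fresh cultures. I'd need a consistent bias that left the mutant suspension with only about a tenth as many live bacteria. Closely related strains grown side by side might differ by tens of percent, perhaps twofold, but nothing here suggests that nine-tenths of the mutant dose is missing. Plating the leftover inocula gives you the actual doses to report, though I wouldn't expect it to alter the conclusion.

I also bear in mind that C57BL/6 mice restrict flagellated Legionella, so the counts reflect the balance of replication and clearance, and the mutant could be worse off in either.

On balance, I'd drop the dose objection. I'd take the result as a real, reproducible defect, with the legS2 mutant reaching about a tenfold lower lung burden than JR32 at 48 hours. Report the difference in mean log counts and its confidence interval for each experiment.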